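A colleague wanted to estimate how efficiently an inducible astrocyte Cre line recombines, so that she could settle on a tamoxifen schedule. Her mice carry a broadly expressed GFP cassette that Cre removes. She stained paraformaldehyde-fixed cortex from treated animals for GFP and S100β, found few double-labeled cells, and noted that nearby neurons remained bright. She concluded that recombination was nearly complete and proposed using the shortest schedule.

A dark astrocyte can arise because Cre removed the cassette or because the antibody missed GFP that is still present. Aldehyde fixation probably masks epitopes, and astrocytes can slip below detection while neurons stay vivid. Her neuronal control therefore cannot justify the shorter schedule.

She should first show that astrocytes stain in Cre-negative reporter mice. Using those mice, her treated mice and mice lacking GFP, she should prepare neighboring section pairs. One of each pair spends 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, and is cooled and rinsed before blocking. Both then receive identical staining and imaging, with thresholds taken from similarly treated GFP-free tissue.

If heating increases the GFP-positive fraction of S100β cells, preserves the marker and morphology, and leaves GFP-free tissue blank, she should use it throughout. The benefit is not widely established, so the pairs must decide. Once baseline detection is reliable and residual GFP has had time to clear, she can estimate efficiency as one minus the ratio of the treated fraction to the Cre-negative fraction.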